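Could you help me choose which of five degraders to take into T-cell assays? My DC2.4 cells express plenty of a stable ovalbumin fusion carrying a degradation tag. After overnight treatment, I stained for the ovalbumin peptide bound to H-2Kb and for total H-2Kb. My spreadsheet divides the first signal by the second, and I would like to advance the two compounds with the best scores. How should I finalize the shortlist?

Remove the division before ranking anything. Class I molecules need peptides to reach the surface and remain stable, and that supply appears to be limiting. Rapidly destroying an abundant protein with a strong epitope can therefore raise total Kb. Your score shrinks each compound's induction by that rise, potentially penalizing the best compounds most.

1. Repeat from 30 minutes to 24 hours, including two hours, since presentation can fade as the antigen runs out.
2. Compare each compound with vehicle in fusion-expressing, parental and untagged-ovalbumin cells.
3. Measure antigen, the specific complex, total Kb and total Db, using allotype-specific antibodies.
4. Subtract stained parental fluorescence from the complex signal. Rank on that corrected signal, and report 100 × (1 − vehicle/treated) as the degrader-dependent percentage. List the totals separately.

Keep compounds that raise Kb only in cells with degradable antigen while Db stays flat. Flag those that raise class I in parental cells or alter presentation of untagged antigen. Evidence for rising totals comes from one macrophage line, so measure the effect in yours without making it a requirement.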